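A geneticist would naturally assume that a tiny detection tag is harmless. Yet an early stop codon can leave a peptide of about twenty residues that apparently still works, until a tag is added, possibly upsetting its folding or binding. Tested in tagged form, the active remnant looks dead.

Biophysicists meet something similar with proteins that pair in two orientations. A dye, even at one end of a protein, can destabilise just one arrangement. Add a weak mutation and that arrangement vanishes from view, although it may still predominate in the undyed mutant.

In both cases, making something visible removes the behaviour being sought.

**Worked case**

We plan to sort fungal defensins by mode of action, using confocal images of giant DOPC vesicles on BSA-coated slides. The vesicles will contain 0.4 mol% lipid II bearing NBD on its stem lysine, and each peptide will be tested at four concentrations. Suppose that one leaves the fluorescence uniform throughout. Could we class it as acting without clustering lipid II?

This verdict would also rest on an absence seen with one modified molecule, whose added bulk could prevent the necessary contacts. Lipid II corresponds to the short peptide, NBD to its tag, and clustering to the missing orientation. A defensin that needs the pentapeptide stem could therefore land in the wrong class. We could conclude only that it does not visibly cluster this probe.

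Lysine labelling can completely conceal clustering by a stem-binding ligand, probably through dye interference, although the evidence comes from one defensin. A mobile lysine side chain is no reassurance, since the backbone beneath it may be held rigid. Unless membrane data exclude the stem, put NBD at the far end of the undecaprenyl tail and repeat at 0.4 mol%. Before assigning a class, check assembly by atomic force microscopy on supported bilayers with and without 1 mol% native lipid II.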